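This method is for estimating microbial organic acid production when digested, dialyzed foods are fermented with stool in batch culture. Cultures of food powders often contain acids at the first sample, in amounts that differ by food, even after 24 hours of cold dialysis at a 1000 Da cutoff with six or more water changes. The usual calculation, subtracting a water control at the endpoint, therefore overstates a food's extra gain after that sample by however much its culture started above the control.

An endpoint concentration is the starting amount plus production minus consumption. Suppose a culture ends at 7 mM against a steady 2 mM control. It appears to have made 5 mM, but if it started at 4 mM, it gained only 3 mM. An acid can even start high and fall, as formate can with oat flour, although acetate, lactate and propionate rise beyond their starting levels.

The starting acids probably come from the food or its digestion and survive dialysis. Less likely, microbes make them in the minutes before sampling.

Sample every vessel immediately after inoculation, including a water control taken through digestion and dialysis. One way to preserve samples is to spin 1 mL at once at 13,000 × g for 5 minutes at 4 °C and store the supernatant at −80 °C.

To check the size and source of the starting differences, assay a few foods and the control in triplicate as uninoculated digest in medium, immediately after inoculation, at 30 minutes and at the endpoint. Acid present before inoculation did not come from the stool microbes, while a rise between the immediate and 30-minute samples means that baselines must be taken without delay.

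The first correction to try is ΔC = C(t) − C(0) for each acid in each vessel, taking the food's effect as ΔC(food) − ΔC(control). This gives net change rather than total production. Without a baseline, report endpoint concentrations and do not rank foods by production.

These starting differences occur with concentrated digests, made from about 80 g of powder per liter of culture and inoculated at 1% v/v with a slurry of pooled, frozen infant stool. A time-zero sample is cheap, so take it with lower loads, fresh foods, other dialysis conditions and other inocula too.

Endpoint subtraction is adequate when measured starting differences are negligible beside the effect of interest. By default, measure each food's own baseline and report it alongside the corrected change.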